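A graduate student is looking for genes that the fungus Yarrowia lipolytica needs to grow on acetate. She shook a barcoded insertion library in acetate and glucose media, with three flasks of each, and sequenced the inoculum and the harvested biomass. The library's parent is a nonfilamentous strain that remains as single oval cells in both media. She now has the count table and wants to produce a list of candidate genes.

**1. When does liquid culture undermine a pooled fungal screen?**

Trouble can arise when the pool grows as mycelium. Replicate scores may barely agree, possibly because hyphae fuse and never remix, allowing a few fortunate germlings to dominate. In that case, one would normally grow the pool on agar, collect newly made conidia, and filter out general sporulation defects with a control medium.

**2. Does this student need to repeat her experiment that way?**

She does not. Although many Yarrowia strains can form hyphae, hers stays unicellular in both media. Shaking keeps the competitors mixed, and the harvested biomass is a fair sample of independent cells. Her existing counts suit the standard analysis.

**3. How should she obtain her list?**

She should discard poorly counted barcodes, convert counts to fractions of each sample, and compute log2(harvest fraction / inoculum fraction). After averaging within genes and making the routine check that flasks agree, she should select genes reliably depleted on acetate compared with both the inoculum and glucose. Those supported by several insertions deserve individual testing first.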